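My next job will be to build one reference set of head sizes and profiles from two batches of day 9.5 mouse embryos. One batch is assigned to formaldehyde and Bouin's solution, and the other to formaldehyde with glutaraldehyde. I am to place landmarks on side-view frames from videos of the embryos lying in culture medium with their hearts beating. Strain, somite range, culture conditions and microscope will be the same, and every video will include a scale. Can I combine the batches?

The two fixatives catch my eye first. Young mouse heads can lose something like a quarter of their linear size in formaldehyde followed by Bouin's, and much less in formaldehyde with glutaraldehyde. Pooling measurements of the fixed heads could therefore create two size classes out of one. Matching sizes would not prove matching shapes, either. Since the outcome varies from lab to lab, I would have to check both against fresh embryos of our own.

What will I actually be measuring, though? The hearts are beating in these frames. The embryos are alive and submerged, and neither fixative has reached them. These are just the sort of images I would use as the reference in such a check.

So the usual care is enough. I will pick sharp, properly lateral frames, set the scale for each video, and use one set of landmarks throughout. I will redo a few to gauge my error and keep the batch identities for routine checks. Then I will pool the measurements, with no adjustment for fixative.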